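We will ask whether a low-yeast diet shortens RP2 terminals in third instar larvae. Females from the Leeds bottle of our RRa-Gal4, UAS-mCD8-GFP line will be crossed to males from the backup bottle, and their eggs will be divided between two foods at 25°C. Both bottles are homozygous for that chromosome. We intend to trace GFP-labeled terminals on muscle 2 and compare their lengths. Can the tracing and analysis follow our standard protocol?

They can. RP2 labeling is lost in third instars when an outcross leaves one driver-GFP chromosome, which marks essentially only aCC. Results differ between labs, so stocks used that way need a side-by-side check of one and two copies. Here both parents are homozygous, and every larva inherits two. That is the genotype for seeing RP2, whether the benefit comes from extra driver or extra reporter. We will confirm labeling during routine GFP and HRP staining, trace terminals blind to diet, and compare mean length per larva between foods.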